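**Handout: interpreting reporters**

Every reporter needs certain steps to become visible, and an intervention that disturbs those steps can masquerade as a change in the process under study.

One sensor emits light when cells make poly(ADP-ribose), a polymer signaling DNA damage. Strong peroxide treatment produces the polymer but suppresses the light, possibly through oxidative interference with the luciferase reaction. A functioning sensor then appears broken.

Likewise, maturing leukaemia cells display few granulocyte surface markers when a drug prevents proteins from acquiring lipid anchors. They seem arrested, although the granulocyte genes are active. Probably the markers simply cannot be carried to the membrane.

**Exercise**

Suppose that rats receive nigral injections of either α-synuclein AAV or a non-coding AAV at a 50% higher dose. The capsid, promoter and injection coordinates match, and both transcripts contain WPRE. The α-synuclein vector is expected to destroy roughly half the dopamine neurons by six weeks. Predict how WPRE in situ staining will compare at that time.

**Solution**

The groups differ in the reporting molecule as well as in dose, so staining need not follow input. Delivery corresponds to polymer formation or differentiation, and RNA accumulation to light emission or marker transport. The mechanisms differ: here, RNA with no open reading frame probably fails to leave the nucleus or is short-lived outside it. A reader of density alone could conclude that the higher-dose group received less.

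Reasoning cannot tell you which influence wins. The available evidence, which supports a direction but no ratio, is that the null remains weaker and punctate despite its extra dose, while α-synuclein signal fills cells and is denser despite neuron loss.

Assess delivery by anatomical spread, which should be at least as wide for the higher dose. Choose a threshold that detects isolated puncta, outline the labeled territory in serial sections, and express the part within the nigra as a fraction of total nigral area. To compare delivered amounts, measure vector DNA in tissue taken before degeneration begins.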